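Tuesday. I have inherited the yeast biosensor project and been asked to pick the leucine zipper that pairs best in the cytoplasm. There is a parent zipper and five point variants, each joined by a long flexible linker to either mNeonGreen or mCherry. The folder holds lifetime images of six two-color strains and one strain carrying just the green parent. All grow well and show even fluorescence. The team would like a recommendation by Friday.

I could just choose the shortest lifetime, but that assumes all six donors start from the same value. Only the parent's has been measured. A substitution well away from a tag can come with a baseline change comparable to the whole FRET effect, and neither long linkers nor healthy cells exclude it. My apparent winner might merely have a faster-decaying donor.

I don't know whether these zippers behave that way, and I have no basis for predicting it. So I need five more green-only strains. I will image all six beside their two-color counterparts, with the same settings and cytoplasmic regions. New controls against old images would confound the comparison with session differences.

I'll look at baselines first, and any odd one gets sequencing and an emission scan. Each zipper's score will be 1 − τDA/τD, its amplitude-weighted two-color lifetime being τDA and its own green-only lifetime τD. I also need comparable expression, a non-interacting pair and a pull-down of the leading candidate.

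I'll start transformations today and tell the team that the choice must wait.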